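A small fraction of public bulk RNA-seq samples from female mammals are allelically imbalanced on autosomes as well as the X, even after reference-bias filtering. X-inactivation spares autosomes, so the X-linked ratio in these samples cannot be read in the usual way, as the fraction of cells using one X. Keeping them is likely to inflate estimates of skew and its variance. Give every sample its own autosomal control.

The cause is unknown. Mixed individuals, library or genotyping errors, and regulatory differences between parental genomes are all possible. The control is useful whichever is responsible.

The following pipeline is workable for unphased SNPs called from the reads. Correct mapping bias, require ten reads per allele, and keep the deepest SNP per gene. Drop SNPs whose mean reference fraction across samples lies outside 0.40–0.60. Remove pseudoautosomal regions.

Fold each reference fraction r as x = max(r, 1 − r). With at least ten SNPs, fit the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1. To remove escape regions, drop X-linked megabase bins whose folded fractions average below about 0.65 in provisionally skewed samples (μ at least 0.70), then refit. Lower both cutoffs to 0.60 if skew is rare.

Repeat the calling, SNP filtering and fitting on the two autosomes closest in size to the X, using identical thresholds. Expect the vast majority of samples to give autosomal estimates of 0.50–0.60, which makes 0.60 a workable cutoff, though not necessarily the best. If most samples fail, review read depth, variant calling and the cutoff before discarding them.

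Shared imbalance occurs in public pig, cow, goat, sheep, rat and dog data. Expect little or none in macaque, horse, Diversity Outbred mouse and GTEx human data, but run the control in any collection. In dog data, also expect some samples with strong imbalance on only one autosome. These are not like-for-like species comparisons, because sample sources, reference genomes, inbreeding and the autosomes chosen also differ.

The usual interpretation remains reasonable when both autosomes are balanced, although passing does not exclude X-specific artifacts. In humans, X estimates of 0.60 or more agree closely with phased measurements, while lower values are hard to distinguish from balance. Inbreeding can leave too few usable SNPs. Near-complete skew can make heterozygous sites look homozygous in RNA, so if X-linked SNPs are unexpectedly scarce, try DNA genotypes first.

By default, fit both autosomes and set aside any sample in which either reaches 0.60. In the rest, read an X estimate of 0.60 or more as probable skew, with μ approximating the fraction of cells sharing the same active X.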